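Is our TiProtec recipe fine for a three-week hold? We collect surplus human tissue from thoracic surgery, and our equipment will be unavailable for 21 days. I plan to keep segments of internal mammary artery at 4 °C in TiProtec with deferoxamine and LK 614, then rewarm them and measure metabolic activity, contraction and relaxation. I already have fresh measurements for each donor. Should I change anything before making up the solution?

A quick answer based on "three weeks in TiProtec" might tell you to remove the iron chelators, and that would discard protection your samples benefit from. The advice to omit them concerns human lung slices kept cold for three to four weeks and rewarmed in the same solution. In that setting they can depress metabolism severalfold while live/dead staining looks unaffected. Even there, the evidence is limited and the mechanism is uncertain.

You are storing arteries. Iron-dependent cold injury and protection by chelators are established in blood vessels, so keep your recipe.

Add deferoxamine and LK 614 freshly at your vessel protocol's usual concentrations, keep the segments submerged at 4 °C, and follow your normal rewarming procedure. Then run the planned assays and express each response as a percentage of that donor's fresh value, subtracting blanks from the metabolic readings first. Some function may be lost over 21 days even in a good solution, and your contraction and relaxation measurements will show whether enough remains. You do not need a chelator-free group.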